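A parasitologist would naturally assume that trypanosomes growing at full speed have their essential enzymes intact. Yet bloodstream forms can lose most of their mitochondrial ATPase without slowing. The loss becomes obvious when a drug restricts the enzyme's fuel, possibly because the few remaining copies cannot cope.

A pharmacologist might similarly trust a normal calcium response in smooth muscle. But an inhibitor can reduce protein phosphorylation while leaving the maximal response untouched, probably because a small pool of kinase does the job. In both fields, reserve capacity appears to separate performance from the machinery behind it.

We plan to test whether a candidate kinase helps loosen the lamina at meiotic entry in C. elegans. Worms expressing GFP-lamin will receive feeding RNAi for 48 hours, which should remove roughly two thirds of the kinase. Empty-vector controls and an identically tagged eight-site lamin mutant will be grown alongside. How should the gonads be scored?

An incomplete knockdown leaves activity that could carry a forgiving assay. Detergent extraction may behave like parasite growth or the calcium response, with the surviving kinase providing enough phosphorylation, and we would wrongly dismiss the candidate. Those fields use dose curves, but here the available remedy is a second measurement. Partial mutants can extract normally yet lack the meiotic decline in rim-to-interior lamin ratio. The evidence covers few mutants, so there is no fixed cutoff.

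1. Prepare every group with and without extraction (0.5% Triton X-100, five minutes), treating the unextracted set as primary data.
2. Image unextracted mitotic and transition-zone nuclei in single equatorial planes.
3. Calculate Q = (rim − background)/(interior − background).
4. For each gonad, calculate D = mean transition-zone Q/mean mitotic Q.
5. Compare D between groups, and score a rise toward 1 as a defect even if extraction is normal.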